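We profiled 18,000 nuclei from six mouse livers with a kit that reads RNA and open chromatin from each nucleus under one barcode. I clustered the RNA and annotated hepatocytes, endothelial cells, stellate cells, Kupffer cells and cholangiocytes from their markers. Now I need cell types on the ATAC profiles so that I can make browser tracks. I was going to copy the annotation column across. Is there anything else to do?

Copy the column as you planned. Labeling ATAC profiles becomes difficult when RNA and chromatin come from different cells and a joint embedding has to infer which ones correspond. In that setting, training the embedding on RNA labels can make transfer worse. Your two measurements share a nucleus and a barcode, so their correspondence is already known and there is no alignment to damage.

Join the tables on sample identifier plus cell barcode, since the same barcode can recur in different libraries. Apply your normal ATAC filters for fragment count and transcription start site enrichment, and remove likely doublets. Leave nuclei whose RNA failed quality control unassigned for these tracks.

Next, split the fragments by cell type, make coverage tracks, and normalize them for sequencing depth. Keep versions for each mouse so that you can see whether a feature is reproducible. As a routine check, look for accessibility around Alb in hepatocytes and Clec4f in Kupffer cells. Report the number of nuclei behind each track, because rare populations will look noisier.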